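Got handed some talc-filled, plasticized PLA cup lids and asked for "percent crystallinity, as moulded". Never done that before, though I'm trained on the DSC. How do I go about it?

Use the first heat, since melting erases the moulding history. Cut 5 to 10 mg from the same flat spot on three lids, skip oven drying, and run under nitrogen from about −20 to 200 °C at 10 °C/min.

Subtract the cold crystallization area and any small exotherm just before melting from the melting enthalpy. Divide by 93 J/g and by the PLA weight fraction, then multiply by 100. For example, a net 21 J/g at 75% PLA gives 30%.

Get that fraction from the supplier, excluding both talc and plasticizer. Failing that, TGA residue at 600 °C gives the talc, though the plasticizer may need extraction or NMR.

Report the mean, spread, sampling position and reference enthalpy. Check a rim as well, because it cools differently.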